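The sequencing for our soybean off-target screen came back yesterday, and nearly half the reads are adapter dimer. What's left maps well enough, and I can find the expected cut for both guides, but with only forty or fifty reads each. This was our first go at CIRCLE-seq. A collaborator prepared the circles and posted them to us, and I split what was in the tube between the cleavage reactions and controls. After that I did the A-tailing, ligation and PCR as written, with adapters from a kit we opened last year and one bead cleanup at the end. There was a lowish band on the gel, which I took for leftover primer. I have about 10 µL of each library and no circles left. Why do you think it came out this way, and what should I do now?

Most likely there was too little circular DNA in each reaction. Only circles that get opened offer ends for ligation, so adapter is in large excess even with the usual 125 ng, and splitting an unmeasured tube may have left you well below that. The low band was probably dimer, at about 120 to 140 bp, which can survive one cleanup and clusters very efficiently. Degraded adapters or weak A-tailing could have contributed, but a year in the freezer is normally fine.

Finding both expected cuts means the chemistry worked, so check whether the libraries are worth rescuing. Look at the duplicate rate across your mapped reads, away from the cut sites, where independent molecules naturally share ends. If most are unique, more sequencing should help. If most are duplicates, you have already seen what is there. Also ask your collaborator how much DNA they sent, since an adequate amount would shift suspicion to the reagents.

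For the rescue, bring 5 µL of each library to 50 µL and do two 0.7× to 0.8× bead cleanups, treating the controls identically. Confirm on a Bioanalyzer or TapeStation that dimer is below about 1%, and quantify by qPCR. If the yield is too low, add four to six PCR cycles after removing the dimer, then clean again. Gel purification is the fallback for a stubborn band. Aim for three to five million read pairs each.

I'd request more circles now anyway. Removing dimer only doubles your useful reads at the same depth, and with forty or fifty on target, a site cut at a few percent of that level is easily missed. Keep any current hits as candidates, but don't call either guide clean yet.

Next time, measure the circles by Qubit on arrival and run fewer reactions if you are short. Use fresh adapter, diluted five- to tenfold if input is unavoidably low, and check the trace before sequencing.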